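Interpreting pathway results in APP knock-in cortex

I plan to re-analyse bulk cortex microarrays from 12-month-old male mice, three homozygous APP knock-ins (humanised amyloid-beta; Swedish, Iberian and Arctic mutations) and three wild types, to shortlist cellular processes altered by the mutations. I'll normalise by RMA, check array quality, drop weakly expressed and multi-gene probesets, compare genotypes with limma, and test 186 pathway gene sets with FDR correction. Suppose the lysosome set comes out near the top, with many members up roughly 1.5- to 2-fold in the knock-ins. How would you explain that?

A bulk array averages over all the cells in the tissue, so a transcript can rise because each cell makes more or because cells rich in it become more common. By 12 months, these knock-ins have heavy cortical plaque deposition with marked microgliosis and astrocytosis, which wild types lack. Microglia are rich in lysosomal transcripts such as Ctss, Hexb, Laptm5 and Cd68. As a rough illustration, if they supply half of a transcript and their numbers double, its bulk level rises 1.5-fold with no change per cell. Plaque-associated microglia also induce lysosomal genes, adding to the rise. Neither RMA nor FDR correction separates these effects.

Check whether Aif1, Csf1r, Trem2, Cst7 and Gfap rise alongside the set. With six mice, marker levels will track genotype too closely to adjust for, so establishing regulation within cells needs sorted cells, single-nucleus data or co-staining.

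The lysosome signal most likely reflects more numerous, activated glia around plaques, chiefly microglia. Shortlist it as a glial response to amyloid, since it does not establish altered lysosomal regulation in neurons.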